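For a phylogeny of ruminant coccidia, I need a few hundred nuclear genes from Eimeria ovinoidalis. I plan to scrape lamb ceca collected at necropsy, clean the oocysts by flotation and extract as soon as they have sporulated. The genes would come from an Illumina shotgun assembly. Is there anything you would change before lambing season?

What catches my eye is that gut-derived oocysts will be extracted the moment they sporulate. For the Guelph strain of E. tenella from chicken ceca, that timing can produce ample DNA but about 90% less nuclear depth than a five-week hold. Whether a sheep species behaves alike is unsettled, but such a loss would leave your genes in fragments.

Test before committing the batch. Take two matching portions of sporulated oocysts, treat one with bleach, and wash and bead-beat each. Run qPCR on a single-copy nuclear target and convert copies to mass, using E. tenella's 0.06 pg per genome as an approximation. If that makes up most of the total DNA in either portion, prepare everything that way and go ahead.

If both fall short, look under the microscope. Many intact oocysts or sporocysts justify stronger lysis and another test. Failing that, try what works in the chicken parasite: store them in 2% w/v potassium dichromate at 21 °C with agitation for about five weeks, rinse, extract and buy plenty of reads.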